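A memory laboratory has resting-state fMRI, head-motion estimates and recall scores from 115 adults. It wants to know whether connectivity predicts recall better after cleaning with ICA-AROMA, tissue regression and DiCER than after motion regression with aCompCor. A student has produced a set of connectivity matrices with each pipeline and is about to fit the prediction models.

**1. What would a quick comparison get wrong?**

It could credit a pipeline for a lucky draw. ICA starts randomly, so each run removes different components. DiCER estimates its regressors from what remains, amplifying the differences. This does not average out across participants. Prediction accuracy can shift by a few hundredths in r, enough to reverse a close ranking.

**2. What should the student do?**

Run ICA-AROMA about ten times per participant with different recorded seeds, confirming that the decompositions differ. Carry each repetition separately through tissue regression, DiCER, filtering, connectivity and prediction, keeping settings and cross-validation folds fixed. Never average the matrices first. For each repetition, also compute QC-FC, the across-participant correlation of each connection with mean framewise displacement. The deterministic aCompCor pipeline needs one run.

**3. How should the answer be reported?**

Give the mean, minimum and maximum of accuracy, signed mean QC-FC and median absolute QC-FC. If aCompCor's accuracy lies inside the range, say that the ranking depends on the run. Assess sampling uncertainty separately with a paired participant bootstrap of the run-averaged difference.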